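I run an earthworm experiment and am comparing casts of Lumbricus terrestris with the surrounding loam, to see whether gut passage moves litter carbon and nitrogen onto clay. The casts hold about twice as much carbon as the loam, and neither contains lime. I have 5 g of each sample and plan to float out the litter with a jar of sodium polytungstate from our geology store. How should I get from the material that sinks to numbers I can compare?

Start by sending some powder from that jar for C and N analysis. Standard polytungstate can carry enough nitrogen to push recovery well beyond 100%, so replace it with a low-nitrogen grade unless it proves clean.

Purity matters because you should leave the residual salt in the sunken fraction. Washing it out lets the sodium-loaded clay shed organic matter into water that you then discard. Expect three washes to take around a tenth of total carbon. Richer material tends to lose more, so even identical washing could hide part of the worms' effect.

1. Pipette away the liquid after the last spin.
2. Tip the unrinsed pellet into a preweighed dish, along with any water needed to shift it.
3. Dry at 50 °C to a stable weight and record that weight, salt and all.
4. Grind the whole lot and analyse it.
5. Calculate each pool as concentration × recorded weight / dry weight of the original sample.

Compare these pools, since raw concentrations depend on how much salt each pellet retained. Finally, check that light plus heavy pools approach the bulk content.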